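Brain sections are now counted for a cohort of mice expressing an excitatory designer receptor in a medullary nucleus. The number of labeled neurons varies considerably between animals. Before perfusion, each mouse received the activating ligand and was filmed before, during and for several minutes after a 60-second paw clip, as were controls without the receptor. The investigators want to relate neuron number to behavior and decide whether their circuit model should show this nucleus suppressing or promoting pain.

Most people would regress licking during the pinch on neuron number and read a negative slope as suppression. Yet the minute is a fixed budget. Ignoring overlap, licking = 60 − shaking − everything else. It follows that the licking slope equals minus the sum of the other two slopes. It can be negative because mice rest more or because they shake more, and these imply opposite circuit models.

To resolve the sign, time every episode of both behaviors. Then continue through a fixed recovery period, initially five minutes, since controls quickly quit licking and sensitized animals persist. Prespecify three regressions on neuron number: shaking time with the clip on, licking with it on, and licking with it off.

Rising shaking and rising recovery licking support promotion, even alongside a negative slope for licking during the pinch. Suppression requires declining responses, no replacement behavior, and preserved locomotion. Verify that baseline footage shows no ligand-evoked shaking or licking. Because competition between these behaviors has not been directly tested, examine individual timelines and confirm the direction with another sustained stimulus.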